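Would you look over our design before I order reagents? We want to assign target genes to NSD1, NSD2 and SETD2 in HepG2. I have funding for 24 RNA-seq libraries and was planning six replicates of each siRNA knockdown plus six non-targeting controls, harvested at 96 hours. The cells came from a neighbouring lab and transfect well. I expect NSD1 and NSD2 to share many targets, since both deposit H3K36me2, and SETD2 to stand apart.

Confirm that your stock expresses all three enzymes before committing libraries, and expect to drop NSD1. Its mRNA is barely present in HepG2, at about 1% of TBP or less. That arm would probably deliver noise and off-target genes, while unchanged H3K36me2 would seem to support the redundancy you expect.

1. Look up the targets in control HepG2 RNA-seq, ideally from two independent sources. Calculate parts per million as 1,000,000 × gene value ÷ protein-coding total. Compare with TBP and regard anything below about 1 as doubtful. Ignore percentile ranks, since almost silent genes still outrank many others.

2. Test the cells you were given, which is the deciding step. Run RT-qPCR and western blots beside a line known to express each target. Include a control lacking reverse transcriptase and read the raw Ct values, because percentage knockdown says little near background. Reported NSD1 knockout effects in HepG2 are unexplained and cannot replace this test. Equally, low RNA does not prove the protein absent, so keep the arm if a correctly sized band disappears on knockdown.

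3. Reallocate libraries from anything undetectable. If only NSD2 and SETD2 pass, run six replicates each of the control, the two single knockdowns and the double knockdown, holding total siRNA constant. Alternatively, use the six spare libraries for independent siRNAs.

4. Pursue NSD1 in an expressing line, which could be another liver cancer line, or restore it in HepG2 alongside a catalytically inactive version.

5. Update your predictions. Without NSD1, other enzymes must supply H3K36me2, so NSD2 depletion may have a stronger effect. That needs testing, and the targets may differ in cells with both enzymes.

6. Before sequencing, verify that each target dropped from a clearly measurable level, and blot H3K36me2 for NSD2 and H3K36me3 for SETD2 against total H3. Afterwards, confirm key genes with independent reagents or rescue.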